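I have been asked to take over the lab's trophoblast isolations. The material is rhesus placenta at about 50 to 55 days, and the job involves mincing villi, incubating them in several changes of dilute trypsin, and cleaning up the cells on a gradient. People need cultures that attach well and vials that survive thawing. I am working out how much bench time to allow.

My instinct is to finish after three digests, before stroma comes loose, but that could throw away the best trophoblasts. I'll allow for eight rounds and keep rounds 4–8, covering digestion minutes 50–200, as my stock. They should be far richer and cleaner after Percoll and plating.

The evidence is narrow, so I'll plate the early pool separately and compare at 24 hours. I want at least 90% of cells positive for cytokeratin 7 and negative for vimentin. Early cells often carry both, so cytokeratin alone would mislead me.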